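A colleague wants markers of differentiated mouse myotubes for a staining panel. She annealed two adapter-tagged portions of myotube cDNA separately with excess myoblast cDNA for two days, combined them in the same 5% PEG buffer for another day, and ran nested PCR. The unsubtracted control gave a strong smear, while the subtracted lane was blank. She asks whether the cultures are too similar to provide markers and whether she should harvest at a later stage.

Blank lanes like this can arise when a long first hybridization leaves single strands too dilute to pair during the second. Too few hybrids acquire both adapters, so PCR fails even when the cultures differ greatly. With PEG unchanged, that becomes a risk past roughly 18 hours.

She should repeat the subtraction before changing her harvest. After about 45 hours, she should combine the portions without melting them, raise PEG to 15% with a quarter volume of 55% stock, and allow 24 more hours. The added crowding restarts annealing, so she can recover candidate markers.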